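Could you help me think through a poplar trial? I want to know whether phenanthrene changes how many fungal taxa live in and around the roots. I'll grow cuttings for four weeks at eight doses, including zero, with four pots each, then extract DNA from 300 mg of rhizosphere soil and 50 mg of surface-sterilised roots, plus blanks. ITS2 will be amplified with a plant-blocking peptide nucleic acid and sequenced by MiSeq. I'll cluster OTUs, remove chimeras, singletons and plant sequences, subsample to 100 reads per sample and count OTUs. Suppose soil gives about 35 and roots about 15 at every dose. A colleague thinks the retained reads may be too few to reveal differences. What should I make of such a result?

Let's imagine we report no effect, with clean blanks and consistent pots, when phenanthrene really removed many fungi. Which step could hide that? Blanks reveal contamination and the blocker limits plant reads, but neither shows what we discard by keeping only 100 reads.

A taxon at 1% abundance appears in that subsample about 63% of the time, and one at 0.1% only about 10% of the time. If we lost fifty taxa at 0.02% each, our count would fall by roughly one OTU, less than the sampling noise. Fungal communities usually have a long tail of rare taxa, and 35 OTUs in 100 soil reads suggests we are far from saturation. Roots may be better covered, but can hide rare taxa too. Equal depth makes the comparison fair while leaving it insensitive.

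So your colleague is right. We could say that diversity among the common fungi shows no large change, but not that richness is unaffected, or that only 35 and 15 taxa are present. We should return to the full fungal read counts, plot rarefaction curves and compare doses where those flatten, probably at thousands to tens of thousands of reads, resequencing if necessary.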